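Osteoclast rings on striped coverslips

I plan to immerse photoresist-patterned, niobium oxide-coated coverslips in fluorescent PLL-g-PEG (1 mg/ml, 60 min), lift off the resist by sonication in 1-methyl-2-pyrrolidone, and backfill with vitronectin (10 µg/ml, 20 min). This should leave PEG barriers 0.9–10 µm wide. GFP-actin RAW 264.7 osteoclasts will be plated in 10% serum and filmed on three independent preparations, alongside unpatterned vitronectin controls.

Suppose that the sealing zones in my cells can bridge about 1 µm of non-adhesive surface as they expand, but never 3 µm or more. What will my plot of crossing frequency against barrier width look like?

PLL-g-PEG binds to negatively charged niobium oxide through its polylysine backbone, forming a brush that resists protein adsorption. Lift-off removes the resist and the polymer lying on it, exposing clean oxide for vitronectin. An expanding sealing zone therefore meets stripes where its integrins have almost nothing to grip.

The step one might question is sonication in solvent, since stripping the brush would let vitronectin and serum proteins fill the barriers. However, each chain is held by many electrostatic contacts, which 1-methyl-2-pyrrolidone is poor at disrupting, and the fluorescent label lets you see that the stripes remain. An intact brush should also resist 10% serum over hours of filming.

Your plot should therefore be a falling, step-like curve. Crossing frequency will be highest at 0.9–1 µm, drop somewhere between 1 and 3 µm, and stay at zero from 3 to 10 µm. Your assumption does not fix the steepness of the drop or the height of the first point, because rings that can bridge a gap need not do so at every encounter. Plotted as crossings per encounter, the narrowest barriers will probably lie at or below the value for imaginary lines drawn on your unpatterned controls.

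In the films, rings should pass over the narrowest stripes, while at wider ones they should stall or stretch along the edge, confined to the vitronectin.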